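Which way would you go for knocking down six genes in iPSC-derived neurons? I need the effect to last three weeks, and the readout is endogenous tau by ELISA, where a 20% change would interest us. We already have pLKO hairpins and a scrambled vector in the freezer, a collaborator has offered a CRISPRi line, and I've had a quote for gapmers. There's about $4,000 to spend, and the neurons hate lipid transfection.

I'd take the CRISPRi line, provided your collaborator has shown knockdown in differentiated neurons. Lentiviral guides avoid lipid, repression should last three weeks, and off-target effects are generally fewer than with hairpins, which matters when you're chasing 20%.

1. Clone three guides per gene from a published CRISPRi library, plus three non-targeting guides and a MAPT positive control. Allow roughly $1,000 for cloning and virus, $1,200 for culture and qPCR, and $1,800 for ELISAs.

2. Pilot the controls through the full three weeks, since dCas9 can silence during differentiation. Ask whether the line needs an inducer or stabilizer, such as trimethoprim.

3. Transduce young neurons at the lowest dose giving about 80 to 90% marker-positive cells. Transducing and selecting iPSCs is easier, but risks mistaking altered differentiation for tau regulation.

4. Keep the best two guides per gene, aiming for at least 70% knockdown by qPCR, and confirm it at harvest.

5. Run three independent differentiations with three wells per guide, avoiding plate edges. Pooling each set of wells and assaying in duplicate keeps you to about three ELISA plates, including a dilution pilot.

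6. Normalize tau to total protein, and check viability and a neuronal marker, because sick or immature neurons have less tau. Believe a hit when both guides agree against the non-targeting set.

If the line is unvalidated or you need your own genetic background, use the pLKO hairpins, with two per gene at matched viral doses. Add a second non-targeting hairpin and untransduced wells, since your scrambled vector alone could shift tau by 20%.

Gapmers enter neurons without lipid, typically at 1 to 5 µM with top-ups at feeding, but finding two good ones for each of six genes would probably exhaust your budget. I'd save them for confirming the best hit.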